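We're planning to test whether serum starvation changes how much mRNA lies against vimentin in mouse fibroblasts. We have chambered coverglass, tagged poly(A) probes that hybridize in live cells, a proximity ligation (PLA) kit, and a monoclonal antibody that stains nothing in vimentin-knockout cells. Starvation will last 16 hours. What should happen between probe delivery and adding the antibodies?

Most people would ask first about antibody specificity, but your knockout staining addresses that.

The open issue is a processing step that lies upstream of several kinds of detection. It can affect them unequally, so success with the easiest one cannot certify the rest.

For you that step is fixation. Paraformaldehyde, the habitual choice for RNA, can deliver handsome vimentin images alongside reduced PLA counts, even in a cytoskeleton-stabilizing buffer. Whether crosslinks hide epitopes or impede the reaction is unknown. You would underestimate association in fed cells and have less signal with which to resolve any decline.

Pick the fixative for vimentin, as the hybridization is already done. Rest the cells in their respective media for 15 minutes, fix in methanol for 10, and permeabilize in acetone for 2. Solvents at −20 °C and three PBS washes are conventional, but check that your chambers tolerate acetone. Expect more PLA signal without a detectable fall in probe volume.

Support for this is limited to one antibody and cell line, so first test it against 1% paraformaldehyde in duplicate experiments, with about 30 cells each. Include untagged-probe and depolymerized-filament controls under both fixations, and let specific PLA puncta per probe volume decide.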